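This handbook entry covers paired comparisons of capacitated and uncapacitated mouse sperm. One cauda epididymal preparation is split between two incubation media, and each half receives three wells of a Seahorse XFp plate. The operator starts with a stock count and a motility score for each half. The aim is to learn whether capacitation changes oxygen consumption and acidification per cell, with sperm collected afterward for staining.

Leave the sperm swimming and load about 8 × 10⁶ per well. The instrument encloses just 2 µl of the 200 µl, so the million used in attached assays would leave only 10,000 cells to supply the signal.

1. Finish capacitation first, because the assay medium lacks bicarbonate. Adjust both halves to 100 × 10⁶ sperm/ml, using wide-bore tips to limit shear.
2. Put 80 µl into each of six uncoated wells, which allows later recovery. Reserve two blanks for background correction.
3. Spin at 1,300 × g for one minute in each plate orientation, so that you can remove the supernatant without removing the cells.
4. Resuspend in 200 µl of modified Tyrode's medium at pH 7.4 and 37°C, and fill the blanks. NaCl replaces HEPES and bicarbonate, which would mask acidification.
5. Equilibrate for 12 minutes, then repeat two minutes of mixing, one of waiting and three of measuring. This density looks likely to suffocate the cells, but oxygen used during a reading returns before the next, and basal rates hold for roughly 50 minutes.
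6. Check that raw oxygen rebounds and baselines stay flat in both groups, because support for this load comes from only one strain and instrument model. If recovery falls short, mix longer or load fewer cells.
7. Average cycles three to six, since the first two tend to be unstable.
8. For basal respiration, subtract the oxygen consumption left after rotenone plus antimycin A at 1 µM each. For basal glycolysis, subtract the acidification left after 50 mM 2-deoxyglucose, remembering that respiratory CO₂ also acidifies. Keep wells meant for staining or motility drug-free, and compare them with time-matched aliquots.
9. Mix each well afterward and count 10 µl. Divide its rates by (sperm per µl × 2 µl), because using the whole well's count understates them about 100-fold. Watch for settling, which inflates the result.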